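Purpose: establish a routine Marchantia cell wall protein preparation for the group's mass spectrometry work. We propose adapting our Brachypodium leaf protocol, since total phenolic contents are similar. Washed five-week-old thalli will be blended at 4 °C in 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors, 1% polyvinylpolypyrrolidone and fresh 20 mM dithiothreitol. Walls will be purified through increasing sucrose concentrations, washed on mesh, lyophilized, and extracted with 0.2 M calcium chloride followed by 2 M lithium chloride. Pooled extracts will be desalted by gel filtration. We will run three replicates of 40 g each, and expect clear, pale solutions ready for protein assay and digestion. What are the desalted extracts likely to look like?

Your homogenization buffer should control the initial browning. At least, that is its job, but the assumption needs testing against your pH. Dithiothreitol depends largely on a deprotonated thiol, and at 4.6 almost none of it is deprotonated. Success with Brachypodium may simply mean that those leaves need little protection, since equal phenolic totals can hide very different compounds and oxidase activities. So I cannot count on this buffer after all. Any phenolics that polymerize or bond to protein will also be too large for your desalting column to remove.

How badly Marchantia behaves is not something you could infer from the recipe. The limited experimental evidence available indicates that older thalli yield deep brown, sometimes nearly black extracts despite dithiothreitol, and that the colour survives gel filtration. You should expect that appearance, with possible interference in both assay and digestion, even though the exact cause is unsettled.

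Intervene before the tissue is broken. Keep your polyvinylpolypyrrolidone and 20 mM dithiothreitol, and include 10 mM TCEP, whose reducing activity tolerates acid. Restore the pH to 4.6 afterwards, because its hydrochloride will overwhelm 5 mM acetate. Try a small portion beside your original recipe first, looking for a light brown eluate in place of a dark one.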